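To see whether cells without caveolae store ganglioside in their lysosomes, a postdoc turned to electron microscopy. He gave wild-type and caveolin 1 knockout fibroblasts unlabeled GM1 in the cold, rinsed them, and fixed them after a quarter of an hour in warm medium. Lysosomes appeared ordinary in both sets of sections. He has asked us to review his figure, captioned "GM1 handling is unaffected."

Lysosomal lipid buildup in these knockouts develops over hours of oversupply, because caveolae carry traffic slowly. Even excellent resolution will therefore show matching cells after a brief pulse, and delaying fixation adds no lipid. He should leave 5 µM GM1 with 0.2% albumin on both lines for 3 hours at 37 °C before preparing sections, then count lysosomal inclusions blind to genotype. The present micrographs serve as the short-exposure control. Not every lab sees this difference, so he should check independent clones before settling on a caption.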